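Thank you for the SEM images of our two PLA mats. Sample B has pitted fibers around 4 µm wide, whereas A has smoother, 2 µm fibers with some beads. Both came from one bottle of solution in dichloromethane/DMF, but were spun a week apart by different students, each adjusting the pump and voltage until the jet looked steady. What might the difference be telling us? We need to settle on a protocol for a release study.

My best guess is that B was spun in more humid air, and probably at a higher flow rate. The images alone can't separate the causes, but I'd consider them in this order:

1. Humidity best explains the pits. Evaporating dichloromethane cools the jet, and moisture condenses on it or drives phase separation, leaving pores. Check room records, or the weather as a rough guide.
2. The solution may have concentrated during the week. If B was spun second, dichloromethane loss would explain both its thicker fibers and its lack of beads. Dry a weighed aliquot to check the solids content.
3. The students probably chose different settings. Higher flow tends to give thicker fibers, and a jet can look steady over a wide range. Ask both for their flow, voltage and distance.

The quickest test is for one person to spin fresh solution at about 30% and 60% relative humidity, each at 0.5 and 1.5 mL/h. Keep the gap at 15 cm and the voltage as close to 15 kV as a steady jet allows. If pits follow humidity and diameter follows flow, you have your explanation. If all four are thin and beaded, B probably came from concentrated solution.

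For the release study, I'd aim for smooth, bead-free fibers, which are easier to reproduce. Start at 30 to 40% humidity and 1 mL/h, adding two percentage points of PLA if beads persist. Then fix every setting, along with the solution's age and the vacuum drying time, since residual DMF can alter release. Choose pitted fibers only if you want the extra surface area and can control humidity.

Do the final optimization with the drug included, because it can change how the solution spins, and compare release from three independently spun mats before committing.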